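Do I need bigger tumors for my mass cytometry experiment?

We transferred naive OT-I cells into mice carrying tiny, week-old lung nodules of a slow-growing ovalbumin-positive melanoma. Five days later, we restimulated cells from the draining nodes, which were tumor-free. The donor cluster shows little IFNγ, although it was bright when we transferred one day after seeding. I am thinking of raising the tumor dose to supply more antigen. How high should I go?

Small, established nodules can supply ample antigen for activation yet generate few IFNγ producers, without nodal invasion or progressive growth. Your bright early signal is probably an injection artifact, so treat it as a positive control.

Before changing the dose, measure donor CD69 24 hours after transfer against unchallenged recipients. In parallel mice, check IFNγ at five days, with dye dilution by flow. CD69 induction and division with little IFNγ suggest incomplete differentiation. Suspect antigen shortage only if CD69 stays at baseline. Labs disagree on this, so test your own line.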